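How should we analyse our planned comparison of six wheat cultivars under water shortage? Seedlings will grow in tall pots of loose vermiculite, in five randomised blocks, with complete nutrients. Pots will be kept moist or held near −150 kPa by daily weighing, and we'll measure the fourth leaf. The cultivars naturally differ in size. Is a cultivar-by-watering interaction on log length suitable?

An interaction takes its meaning from the treatment, and yours works by altering the medium. That can mislead when some other property changes too and produces the same symptom. In loamy sand, drying to −200 kPa can lift penetration resistance from 0.3 to 1 MPa, beyond the 0.75 MPa that stunts fully watered wheat. There, the interaction might mainly reflect sensitivity to root impedance.

For that to happen, though, the medium must strengthen appreciably as it dries. Vermiculite barely does, so the ordinary reading is reasonable for your pots.

Go ahead and fit log leaf length against block, cultivar, watering and the cultivar-by-watering interaction, with the pot as the unit. Logs put large and small cultivars on a proportional footing. Back-transform each cultivar's contrast into a dry-to-moist ratio, and report it with its confidence interval.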